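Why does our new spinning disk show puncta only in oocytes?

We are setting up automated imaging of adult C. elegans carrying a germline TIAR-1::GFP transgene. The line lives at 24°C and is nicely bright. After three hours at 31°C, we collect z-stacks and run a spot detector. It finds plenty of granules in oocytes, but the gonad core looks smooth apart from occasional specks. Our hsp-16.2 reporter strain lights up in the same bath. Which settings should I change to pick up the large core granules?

Most people would lower the detection threshold and then try a hotter bath. Change the growth temperature before either. Worms raised at 24°C seldom make large core granules, so there is probably little for your detector to find. Oocyte granules and hsp-16.2 induction both survive warm rearing, which is why your checks looked reassuring.

Grow a fed batch at 20°C from hatching, since a short cool spell beforehand cannot be trusted to restore the response. If the transgene silences, move to an endogenous TIAR-1 tag or stain for CGH-1. Select mid-L4s, wait 18–20 hours at 20°C, and submerge their sealed, seeded plates at 31°C for three hours. Acquire stacks at once, staggering plates if the queue is long, because the granules dissolve over roughly four hours.

Set the detector's size limits using heated and unheated animals from this batch, masking out oocytes and perinuclear P granules. Around nine in ten heated worms should be positive. The temperature effect rests on one laboratory's work, so image your warm stock with identical settings to check it.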